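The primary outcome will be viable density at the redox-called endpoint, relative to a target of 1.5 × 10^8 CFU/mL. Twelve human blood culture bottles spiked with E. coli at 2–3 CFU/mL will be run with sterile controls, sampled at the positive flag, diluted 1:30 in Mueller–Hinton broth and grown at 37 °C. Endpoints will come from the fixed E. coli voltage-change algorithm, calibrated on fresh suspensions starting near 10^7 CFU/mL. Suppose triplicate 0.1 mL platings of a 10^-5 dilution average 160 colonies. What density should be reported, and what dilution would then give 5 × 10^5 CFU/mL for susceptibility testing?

A mean of 160 colonies from 0.1 mL corresponds to 1,600 CFU/mL in the plated dilution. Multiplying by 10^5 gives 1.6 × 10^8 CFU/mL, from plates comfortably within the countable range.

Cells left for hours in a flagged bottle would exhaust nutrients and enter stationary phase, then lag on transfer, which could upset an algorithm calibrated on fresh suspensions. Here, however, sampling occurs at the flag. At roughly 10^8 to 10^9 CFU/mL, the 1:30 dilution places them in fresh broth at about 3 × 10^6 to 3 × 10^7 CFU/mL, around the calibration's starting density. They then pass through roughly two to six doublings and should be actively growing at the endpoint. Moreover, the plates measure viable density independently of the voltage, so any substantial stopping error would appear in the count.

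The cells also keep dividing after the endpoint. With a doubling time of 20–30 minutes, half an hour in warm broth could double their number, whereas five minutes adds only about 10–20%. Prompt plating and dilution keep this small.

The density to report is 1.6 × 10^8 CFU/mL, about 107% of target or 0.03 log10 above it, which is comparable to counting error. A 1:320 dilution gives 5 × 10^5 CFU/mL, for example 100 µL into 31.9 mL of broth. If the inoculum will be mixed equally with antibiotic solution, it should be prepared at 1:160. Because plate counts arrive the next day, a same-day 1:300 dilution based on the target would give an acceptable 5.3 × 10^5 CFU/mL.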